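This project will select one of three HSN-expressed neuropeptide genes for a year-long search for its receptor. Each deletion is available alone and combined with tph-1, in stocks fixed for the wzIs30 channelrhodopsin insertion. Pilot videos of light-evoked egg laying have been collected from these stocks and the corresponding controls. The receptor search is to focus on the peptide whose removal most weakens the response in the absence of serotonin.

**Basis for selection.** Candidates will be ranked using new recordings from wzIs30 heterozygotes. The pilot animals were homozygotes, some of which develop abnormal HSNs. A deletion that heightens this susceptibility could rank first without encoding a transmitter of the response, sending the receptor search after the wrong peptide. Subtracting a matched control would not remove that excess damage. Its frequency and effect on counts are unmeasured, so we will not attempt a numerical correction.

**Animals.** For wild type, tph-1, each deletion and each double mutant, we will genotype two parental strains, one homozygous for wzIs30 and one lacking it. All will be homozygous for lite-1(ce314) and lin-15(n765ts). Transgenic males will be mated to their nontransgenic counterparts, and YFP will identify cross progeny among late L4 hermaphrodites. Every replicate will start from new matings to prevent homozygotes from reappearing through selfing.

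**Measurements.** About 20 animals per group will spend 24 hours on all-trans retinal and then receive 60 seconds of blue light. No-retinal groups will run in parallel. Outcomes will be egg number, latency and the nonresponding fraction. Bloated animals will be retained, because egg retention may be a real consequence of a deletion.

**Anatomical requirement.** HSN cell bodies, processes and vulval synapses will be scored by YFP in every genotype, including subsequent rescue lines. Any candidate whose heterozygous-transgene animals still show abnormal HSNs will be reported as unresolved, since its deficit cannot be credited solely to signaling. We will also compare morphology and baseline retention between transgene doses to judge whether the pilot was affected.

**Decision.** For each candidate, we will estimate the tph-1 mean count minus the double-mutant mean count, with a confidence interval. Single deletions will be reported too, although redundancy may hide their effects. The receptor search will proceed with the candidate showing the largest reproducible reduction together with normal HSN anatomy.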